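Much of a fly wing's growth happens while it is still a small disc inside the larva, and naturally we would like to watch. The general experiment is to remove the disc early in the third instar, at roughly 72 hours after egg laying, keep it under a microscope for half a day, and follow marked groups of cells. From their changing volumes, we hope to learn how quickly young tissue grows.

Your answer depends on what the disc is bathing in. The familiar recipe is buffered Grace's medium with 5% serum, antibiotics and 20 nM 20-hydroxyecdysone. It was worked out largely for older tissue, and younger discs may slow in it without visible damage, leaving you with an underestimate.

The addition to remember is adenosine deaminase, freshly diluted, at a final concentration of about 8.3 ng/ml. Adenosine outside cells can discourage them from dividing. The animal secretes enzymes to dispose of it, and you are providing that activity in the dish. You can omit the juvenile hormone analogue methoprene, for which no benefit was reported.

Now plot the change in the natural logarithm of clone volume for every hour, because a single average conceals a stall. Whenever you meet an early plateau, compare siblings with and without the enzyme before invoking insulin shortage or a built-in stop. This practice rests on qualitative experience, and preparations vary, so record the specific activity and adjust the dose if needed. Pilot anything beyond twelve hours or warmer than 22 °C.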